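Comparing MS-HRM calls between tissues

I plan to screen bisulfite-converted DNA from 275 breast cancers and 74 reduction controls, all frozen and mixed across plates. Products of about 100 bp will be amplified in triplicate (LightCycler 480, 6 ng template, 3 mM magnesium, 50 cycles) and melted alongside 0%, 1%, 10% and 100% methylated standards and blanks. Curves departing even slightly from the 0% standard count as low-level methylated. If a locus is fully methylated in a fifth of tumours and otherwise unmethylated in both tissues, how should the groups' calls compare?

Let's follow the templates. After conversion, methylated DNA retains its CpG cytosines and melts later, so a fully methylated tumour should stand well clear of the 0% standard, even when diluted by normal cells.

Could slight variation make unmethylated samples look positive? With such a permissive rule, it occasionally could. But we have triplicates, blanks and a 1% standard showing what real low-level methylation looks like. Both tissues are frozen and mixed across plates, so any stray calls should occur at similar rates among unmethylated samples in both groups. Small thermal shifts won't mimic a fully methylated product melting several degrees higher.

Could we run short of template? Six nanograms is roughly 1,800 haploid copies. Even losing nine tenths to bisulfite damage would make detection patchy only near 1%, leaving plenty for a heavily methylated tumour.

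We should therefore see about 55 of the 275 tumours called strongly methylated, against none of the 74 controls. The other 220 or so tumours and the controls should track the 0% standard, apart from any scattered low-level calls common to both. The tumour excess should be clear.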